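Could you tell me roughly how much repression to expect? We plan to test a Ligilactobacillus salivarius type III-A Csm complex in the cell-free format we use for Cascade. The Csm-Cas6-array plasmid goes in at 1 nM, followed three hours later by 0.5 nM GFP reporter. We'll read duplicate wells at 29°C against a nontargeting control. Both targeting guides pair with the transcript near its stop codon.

Your format was chosen for one kind of effector and is now being asked to measure another. An assay reports what a protein does under a particular schedule and at a particular site, so settings that flatter the first can leave the second invisible. You often can't tell which way it will go from first principles.

Here the direction is known, although the reason isn't. A three-hour lead over the reporter improves repression by Cascade, but can abolish it for L. salivarius Csm. Your guide positions may count against you too, because an active Csm complex can fail to repress at a late site, though that rests on little evidence. I would expect fluorescence close to the nontargeting control, which you could easily mistake for an inactive system.

To get an informative answer, drop the wait and put all the plasmids into the mix together at your planned concentrations. Add several guides against the beginning of the transcript. Avoid sites whose flanks pair with the crRNA's repeat-derived tag, because that pairing prevents Cas10 activation. Start reading at once, continue for 16 hours, and subtract a mix-only blank before dividing by the nontargeting signal. I can't promise a particular size of effect, but simultaneous addition with early targets gives you the best chance of seeing one.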